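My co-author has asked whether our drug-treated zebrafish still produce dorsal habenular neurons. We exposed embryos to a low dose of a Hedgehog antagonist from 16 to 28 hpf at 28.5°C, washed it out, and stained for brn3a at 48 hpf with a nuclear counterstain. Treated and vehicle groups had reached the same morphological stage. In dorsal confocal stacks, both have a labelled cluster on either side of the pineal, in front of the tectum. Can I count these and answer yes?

Yes, you can count those clusters as habenular neurons.

Paired staining in this region is deceptive when the probe is cxcr4b and the embryos are about 28 hpf. Pineal projection neurons supply most of that early signal, so it can look normal even when the habenulae will never form. In your experiment, 28 hpf is only the end of the exposure. Your readout is brn3a at 48 hpf, which marks post-mitotic habenular neurons, and the clusters are where those neurons belong. An ordinary comparison is all you need.

Start by having a colleague rename the stacks to conceal the treatment. Keep those that cover the full depth of both clusters, and note how many you discard from each group. Tectal brn3a gives you a convenient check that the probe worked in each head.

Next, outline the left and right clusters with the help of the counterstain, keeping the tectum outside your boundaries. Count the nuclei associated with brn3a signal, using the same criterion throughout and tracking cells between slices to avoid counting them twice. Record each side separately, because the two habenulae normally differ.

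Then restore the labels and check that essentially all vehicle embryos are positive. Give the fraction of embryos with habenular signal in each group, and plot the counts with one point per embryo for each side. If you used several clutches, show which embryos came from which.

Provided the scoring confirms your impression, tell your co-author that dorsal habenular neurons form after this exposure. If the counts are lower than in controls, describe the neurons as present but reduced and state the size of the difference. The conclusion applies to this dose and treatment window, and it does not extend to the ventral habenula. There is no need to run another marker or age before replying.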